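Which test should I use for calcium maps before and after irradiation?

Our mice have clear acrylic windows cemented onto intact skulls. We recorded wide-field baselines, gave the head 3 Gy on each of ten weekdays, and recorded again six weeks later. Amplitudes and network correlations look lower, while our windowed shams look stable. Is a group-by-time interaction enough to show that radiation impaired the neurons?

Best answer: No, because you treated the windows as well as the brains. A course like yours can degrade an acrylic and cement implant. Background and blur then reduce amplitude, and noisier traces correlate less. Your shams would stay stable under either explanation, since their windows received no dose. The interaction cannot separate the two.

Confirm with electrophysiology, or repeat in the opposite order. Randomize age-matched mice, finish radiation or sham anesthesia, and only then fit windows to both groups, once skin and weight allow. Let them recover, habituate them for a week, and image them on the same dates. The unirradiated cohort takes over the job of your baseline.

Meanwhile, inspect your raw frames for dimming and softened vessels, and compare spectra after hemoglobin correction. An even drop across frequencies points toward optics, while a band-specific drop above the noise floor favors biology. Treat these as clues only. The optical problem is thinly documented and its magnitude is unknown, so don't write off your whole effect as artifact.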